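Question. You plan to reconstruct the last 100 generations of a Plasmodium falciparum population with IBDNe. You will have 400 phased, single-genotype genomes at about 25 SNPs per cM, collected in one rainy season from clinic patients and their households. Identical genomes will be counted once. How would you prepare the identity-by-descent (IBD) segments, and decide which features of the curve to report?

Model answer. The sample is clustered, so some members are probably immediate family. When a whole history is fitted at once, a few observations that the model handles badly can bend it, and the bend need not fall in the period they come from.

Household infections can contain sibling parasites, which survive the removal of identical genomes. Simulations show where their influence can surface: in a dip near 20 generations ago, easily reported as a bottleneck. Since segments of that age average 2.5 cM, short calls tend to get the blame.

Yet even with accurate calls, the dip can arise partly from segments whose common ancestor lived under 1.5 generations ago. I would use hmmIBD with a 2 cM minimum, because 4 cM retains those long segments and degrades older estimates.

Results are mixed between laboratories, so I would check by simulating a smooth history with matching sample size, recombination rate and marker density. Using the saved genealogies, I would remove true segments younger than 1.5 generations, and calls overlapping them in the same pair, comparing curves before and after for both sets. Real segments have no known ages, so there I would prune relatives at several thresholds reaching 25–50% sharing, calibrating this unvalidated proxy in the simulations. I would report the broad trend, and call any such dip a possible artifact of close relatives.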